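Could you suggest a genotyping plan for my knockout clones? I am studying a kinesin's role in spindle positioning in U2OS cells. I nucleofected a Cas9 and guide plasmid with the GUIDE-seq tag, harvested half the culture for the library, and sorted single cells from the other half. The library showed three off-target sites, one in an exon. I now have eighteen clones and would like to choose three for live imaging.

Genotype the target and those three sites, and choose your clones from the results.

A GUIDE-seq list can mislead when it comes from a plasmid-transfected line and is used to vouch for primary cells edited with ribonucleoprotein. Susceptible sites can differ between the two, so that situation calls for sequencing predicted candidates as well in the primary cells. Your library and clones came from a single nucleofection, so the list describes the very editing your clones underwent. The usual workflow fits.

1. Amplify the four loci from each clone and from parental cells.
2. Sequence deeply enough to resolve all alleles, since U2OS is aneuploid. Look for tag insertions as well as ordinary indels.
3. Keep clones with every target allele disrupted and parental sequence at the other three sites, giving priority to the exonic one.
4. Confirm loss of the kinesin by western blot.
5. Image three independent clones, and check that re-expressing the kinesin reverses any phenotype.

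In your methods, state how the sites were found and which were genotyped.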